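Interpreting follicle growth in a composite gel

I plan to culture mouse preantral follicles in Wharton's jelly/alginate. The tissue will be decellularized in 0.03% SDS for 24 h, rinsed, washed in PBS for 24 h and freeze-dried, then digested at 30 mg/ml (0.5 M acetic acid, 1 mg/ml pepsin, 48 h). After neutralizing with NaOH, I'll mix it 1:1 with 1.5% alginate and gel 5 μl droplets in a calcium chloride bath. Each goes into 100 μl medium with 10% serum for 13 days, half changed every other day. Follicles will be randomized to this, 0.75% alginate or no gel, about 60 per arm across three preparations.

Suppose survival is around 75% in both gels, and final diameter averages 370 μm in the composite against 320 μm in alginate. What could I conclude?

Let's start with what matches. Mixing 1:1 leaves 0.75% alginate in both gels, and similar survival makes selective loss of small follicles an unlikely explanation.

Could something toxic carry over? The SDS starts low and is washed for a day, and neutralization inactivates pepsin. We do make roughly 0.25 M sodium acetate in the blend, which is briefly hypertonic, but it leaves a 5 μl droplet within minutes. Even ignoring the calcium bath, we get only about 12 mM in the medium, halved at each change. Meaningful toxicity should reduce survival or growth, and we see neither.

Next we ask why the follicles are larger. The digest adds matrix molecules, but it can also loosen the alginate network, and follicles expand more in softer gels. That could account for much of a 50 μm gain, although it would still be a real benefit of the composite.

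So, if the difference holds across the three preparations, we can conclude that the composite supports more growth than alginate alone with similar survival, giving about 16% greater diameter or roughly 55% greater volume. Whether the benefit is biochemical or mechanical, and whether the oocytes are better, would need separate measurements.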